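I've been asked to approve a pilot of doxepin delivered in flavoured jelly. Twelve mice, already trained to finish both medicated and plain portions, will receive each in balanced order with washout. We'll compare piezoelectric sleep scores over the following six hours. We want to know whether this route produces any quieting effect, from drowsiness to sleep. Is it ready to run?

Most people would worry about refusal of bitter jelly, but these mice already finish it.

What catches my eye is a score that two different states can raise, since more of one can pass for more of the other. In reward-learning tasks, sticking with a formerly good option gets counted as exploring in just this way. Here, quiet wakefulness probably adds to the piezo total, which overstates sleep especially under doxepin. If we were claiming that two drugs added equal sleep, I would need EEG/EMG to confirm it.

To mislead us, though, the confusion has to involve states that our question separates. We count drowsiness and sleep alike as success, so a rise over plain jelly means yes, whichever produces it. I'll approve the pilot as written, compare each mouse with itself, and report any increase as piezo-scored quieting.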